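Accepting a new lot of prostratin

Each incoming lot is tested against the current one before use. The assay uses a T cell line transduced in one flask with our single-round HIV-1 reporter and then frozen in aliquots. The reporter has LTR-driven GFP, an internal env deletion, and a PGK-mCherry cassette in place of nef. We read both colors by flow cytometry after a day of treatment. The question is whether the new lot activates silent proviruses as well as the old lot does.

1. Note where the constitutive cassette sits. Between the tat/rev coding exons, it can starve the provirus of Tat and Rev and make a good activator look weak. Labs disagree on how general this is, so test any such vector's tat/rev RNA against its parent. Ours occupies nef, beyond both second exons, so the standard assay applies.
2. Thaw one aliquot and divide it among all wells. Heavier infection lowers the latent fraction, but wells drawn from one pool are already matched.
3. Plate identical dilution series of both lots in triplicate, with vehicle and PMA/ionomycin controls. Sharing a plate keeps daily variation out of the comparison.
4. Gate live single cells, because dying cells and doublets can appear falsely double-positive.
5. Divide the number of cells positive for both GFP and mCherry by the total positive for mCherry. This gives the active fraction among transduced cells.
6. Fit both concentration curves, and accept the lot if its EC50 and maximum response meet our usual tolerances. These values can be taken at face value, with no change to the reporter.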